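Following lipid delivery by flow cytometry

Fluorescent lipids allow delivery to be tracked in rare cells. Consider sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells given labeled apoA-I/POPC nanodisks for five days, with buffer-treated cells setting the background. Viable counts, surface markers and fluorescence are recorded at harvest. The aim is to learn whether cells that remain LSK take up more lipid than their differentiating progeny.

Five days is long enough for the delivery particle to change the population being measured. Cargo-free DMPC-based disks can increase total and absolute LSK numbers without detectable β-catenin stabilization, even though HDL restrains progenitors in fat-fed mice and LDL-stimulated cultures. Extra divisions dilute label, so a dim cell at harvest may have divided more rather than taken up less. Evidence for this expansion is sparse, and POPC disks need their own check.

Culture cells with buffer, unlabeled empty disks and labeled disks. Keep lipid composition, lipid and apoA-I doses, and feeding alike between disk groups, and match residual detergent. Titrate the empty disks for all five days.

Report viable totals and LSK numbers, obtained by multiplying each total by its LSK fraction. Empty over buffer measures carrier-driven growth, while labeled over empty measures any further effect of the probe. Pair comparisons by experiment.

Finally, express fluorescence per cell within each gate, and add a sample after a few hours. That early reading compares uptake before division has reshaped the culture.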